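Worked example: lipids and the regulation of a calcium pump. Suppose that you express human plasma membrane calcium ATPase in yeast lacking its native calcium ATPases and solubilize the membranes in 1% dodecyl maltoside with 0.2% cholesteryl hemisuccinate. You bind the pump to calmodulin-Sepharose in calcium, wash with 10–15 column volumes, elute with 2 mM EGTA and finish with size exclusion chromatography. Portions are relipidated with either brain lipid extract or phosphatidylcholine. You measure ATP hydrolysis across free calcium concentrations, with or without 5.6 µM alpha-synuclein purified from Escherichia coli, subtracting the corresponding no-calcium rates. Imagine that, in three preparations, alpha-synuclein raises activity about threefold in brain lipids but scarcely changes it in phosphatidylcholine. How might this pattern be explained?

Let's put rough amounts on the board. Alpha-synuclein at 5.6 µM is about 80 µg/ml. If we assume 5 µg/ml pump, or 35 nM, synuclein is in more than hundredfold excess. A pump activity of roughly 1 µmol/min/mg would consume 5 µM ATP per minute, so millimolar ATP comfortably survives a short assay even at triple the rate.

Could another ATPase supply the increase? We need an extra 10 µM per minute. A 1% contamination of the synuclein with bacterial DnaK, turning over about once a minute, gives roughly 0.01 µM per minute. A faster contaminant would still have to depend on both calcium and brain lipid to survive our subtraction and produce this pattern. With the yeast calcium pumps deleted and two purification steps, that is unlikely.

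Could synuclein shift free calcium? It binds calcium weakly, so it would barely disturb a buffered solution, and removing calcium would lower activity on the rising part of the curve. Nor is a ceiling in phosphatidylcholine likely, since neutral lipid leaves the pump largely autoinhibited, with plenty of room for activation.

So we are most likely seeing real pump stimulation that requires acidic lipids. Brain extract supplies phosphatidylserine and phosphoinositides, which bind synuclein's N-terminal region, fold it into a helix and concentrate it beside the pump, while phosphatidylcholine recruits it poorly. Synuclein could then relieve autoinhibition by direct contact or by reorganising nearby lipid. We can test the charge requirement by adding phosphatidylserine to phosphatidylcholine, and test for overlap with autoinhibition using saturating calmodulin.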